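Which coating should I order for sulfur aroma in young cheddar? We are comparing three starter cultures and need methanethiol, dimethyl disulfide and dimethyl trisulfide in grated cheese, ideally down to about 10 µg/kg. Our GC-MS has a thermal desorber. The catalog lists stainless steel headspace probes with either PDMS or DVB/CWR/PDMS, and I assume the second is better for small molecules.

The coating won't tell you whether you will recover the thiol. Either probe can leave methanethiol undetected, and a steel-cored sampler may also inflate trisulfide, so you could misjudge your cultures.

I would buy thin-film SPME devices and glass-jacketed PDMS stir bars, and use one of each per vial. The film supplies area while the bar adds capacity. After conditioning, suspend both over 3 g of cheese with internal standard in a closed 20 mL vial. Leave it still at 40 °C for 150 minutes, and load both into the same tube for splitless desorption up to 240 °C.

These conditions come from fruit, and experience elsewhere is mixed, so cheese needs its own check. Compare unspiked cheddar with cheddar given about 10 µg/kg of methanethiol alone. You want a clear thiol peak and no extra disulfide or trisulfide. A large spike can hide losses, and a mixed one hides conversion. Next, try times between 60 and 180 minutes, stopping when signals flatten or repeatability suffers, and build your calibration in cheese.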